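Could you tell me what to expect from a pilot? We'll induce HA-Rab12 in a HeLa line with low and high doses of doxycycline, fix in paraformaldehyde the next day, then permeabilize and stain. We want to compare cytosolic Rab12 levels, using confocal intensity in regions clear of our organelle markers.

Fixing a protein that shuttles on and off membranes traps its soluble form, which causes trouble when the signal you want lies underneath. With overexpressed Rab12, tagged at either end, that haze can conceal the Golgi pool. People seeking that pool can wash out the cytosol with cold digitonin before fixing, though labs report mixed results and they should check against unextracted cells.

In your pilot, however, the soluble protein is the measurement. Direct fixation preserves it, whereas extraction would send it down the sink.

Expect broad cytoplasmic staining, brighter at the higher dose unless induction is already saturated, and perhaps no distinct Golgi signal. Go ahead with 4% paraformaldehyde for 15 minutes, permeabilize afterward, and image both doses with identical settings.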